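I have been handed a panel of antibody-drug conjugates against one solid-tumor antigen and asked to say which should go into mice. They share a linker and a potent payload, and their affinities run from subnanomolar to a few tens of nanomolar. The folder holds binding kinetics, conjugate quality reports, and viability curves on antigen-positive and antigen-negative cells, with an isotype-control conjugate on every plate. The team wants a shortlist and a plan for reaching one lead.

Most people would start by keeping whatever kills better than the isotype. I should avoid that, even as a generous pass/fail rule, because it can remove the conjugate that would work best in animals.

A potent conjugate eventually kills cultured cells without its target, through pinocytosis or free payload. That can happen at concentrations where a moderate binder has barely engaged. I can estimate occupancy as C/(C + Kd), with C set to the isotype's IC50. If that were 1 nM, a 30 nM binder would occupy about 3% of its target, ignoring avidity, so matching the isotype would tell me little. In a tumor, letting go quickly can help, since tight binders tend to get trapped beside vessels and cleared faster through the target.

My plan is as follows.

1. I will advance every good-quality conjugate that still binds cells specifically and whose antibody internalizes, titrating well above Kd.
2. I will use the viability curves only to describe payload sensitivity and background killing. If mice are scarce, I will keep a spread of affinities and epitopes.
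3. I will compare xenografts at equimolar doses and matched drug loading, including the isotype conjugate to establish target dependence.
4. I will lower doses about threefold at a time until candidates separate, and watch regrowth for six to seven weeks. High doses can make them all look excellent.
5. I will stain tumors for human IgG at 24–72 hours and measure circulating antibody for at least three weeks, since first-week exposure can look identical.
6. I will choose on durable low-dose control and tolerability.

The evidence for this is narrow and gives no ideal Kd. It may not extend to sparse antigens, blood cancers, or payloads without bystander activity, so my own dose series has to decide.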